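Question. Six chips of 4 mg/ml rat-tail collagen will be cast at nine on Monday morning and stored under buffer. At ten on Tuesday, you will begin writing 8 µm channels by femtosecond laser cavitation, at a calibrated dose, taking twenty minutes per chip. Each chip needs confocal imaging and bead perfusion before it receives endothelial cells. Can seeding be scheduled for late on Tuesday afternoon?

Model answer. The timetable relies on a soft material keeping a shape that gas has pushed into it. That can fail when the material has only just solidified, probably because its network is still weak. In freshly set collagen, channels close as their bubbles collapse, leaving nothing to seed.

That failure needs a fresh gel, however, and these will have been hydrated for about a day when writing starts, which is enough for this collagen and channel width.

The schedule can stand. Finish writing at noon, allow up to two hours for the bubbles to clear, image and perfuse as usual, and seed late that afternoon.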